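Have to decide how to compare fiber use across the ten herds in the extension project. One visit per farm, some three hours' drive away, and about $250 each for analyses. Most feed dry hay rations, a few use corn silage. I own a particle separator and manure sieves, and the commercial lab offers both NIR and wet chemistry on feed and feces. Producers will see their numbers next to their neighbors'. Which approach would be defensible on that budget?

I'd estimate total tract NDF digestibility using uNDF240 as the marker, with ash-corrected NDF and uNDF by wet chemistry in one lab batch. NIR bias could differ between hay and silage rations, and sieves don't measure digestibility.

At each farm, pool manure from 12 to 15 cows at a similar lactation stage, about 8 hours after morning feeding. Fecal uNDF cycles daily, and that should approximate the mean on dry rations fed once daily, though silage or repeated feeding may shift it. Have the producer composite ten grabs of freshly delivered ration. Chill both for the drive. Get a quote, and spend anything left on a second, independent ration sample. Run your separator on fresh feed and refusals, since sorting biases the estimate.

Show producers coded results in broad bands, with silage herds identified and intake and feeding schedule noted. One visit can't reliably separate herds within about five points, so avoid a ranking.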